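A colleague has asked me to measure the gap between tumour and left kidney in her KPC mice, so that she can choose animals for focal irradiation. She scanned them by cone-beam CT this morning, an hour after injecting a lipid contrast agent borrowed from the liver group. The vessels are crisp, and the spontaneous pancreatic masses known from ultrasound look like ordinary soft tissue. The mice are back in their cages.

If that vial was Fenestra LC, I should rescan tomorrow, 24 hours after injection. Neither today's blank tumours nor their dense stroma rules out uptake, because this liver agent collects in them slowly. They become patchy, locally as bright as liver, and can stay visible for six days. I will separate each mass from liver and spleen by shape and position, then measure from its full edge, dim areas included, to avoid overstating the gap. The evidence is scant, so I will compare my outlines with her ultrasound.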